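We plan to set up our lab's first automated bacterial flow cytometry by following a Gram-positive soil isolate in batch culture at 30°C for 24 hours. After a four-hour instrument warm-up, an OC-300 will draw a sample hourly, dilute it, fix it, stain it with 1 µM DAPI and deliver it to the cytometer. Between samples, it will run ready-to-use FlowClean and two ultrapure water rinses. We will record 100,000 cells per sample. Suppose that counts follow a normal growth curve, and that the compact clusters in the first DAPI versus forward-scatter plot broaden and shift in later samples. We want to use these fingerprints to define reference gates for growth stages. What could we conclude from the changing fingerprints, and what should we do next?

Changes in cell size, chromosome number, chaining or sporulation could all shift these fingerprints. Reading them as growth stages, however, assumes that every sample was prepared and measured identically. Here, culture age advances together with the number of cycles through shared tubing.

The normal growth curve supports the counting but does not validate the fingerprints, since cells with altered staining or scatter can still be counted. Sampling noise is negligible with 100,000 cells, and four hours of warm-up makes start-up drift unlikely. Rising cell density could reduce the DAPI available per cell, depending on how well dilution compensates.

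Cleaning is harder to dismiss. A cytometer cleaner is intended to clear fluid lines, whereas here it also passes through equipment that fixes and stains cells. Nothing stated shows that two rinses remove it. Residue might alter permeability, DAPI binding or scatter while leaving counts intact. Notably, the compact first sample may be the only one not preceded by a FlowClean cycle. Cell carryover or reagent aging could also produce changes over time.

The supportable conclusion is therefore that the culture grew, while the fingerprint changes could be biological, procedural or both. They should not yet define gates.

The next step is to run one batch of fixed cells repeatedly, at constant density, through the automated hourly program. Starting from thoroughly water-flushed lines, run several cycles with water rinses only, several with FlowClean and the two rinses, and then water only again. Broadening that appears with FlowClean and recedes without it would implicate the cleaner, calling for its dilution, removal or more rinsing. Drift under both conditions would point to staining, carryover or the instrument, while stability throughout would support a biological reading.

Some real growth-stage change is likely, and cleaner residue is the leading suspected artifact, though confidence in that cause is only moderate. Define the gates from a repeat culture once the fixed reference stays stable for a full 24 hours.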